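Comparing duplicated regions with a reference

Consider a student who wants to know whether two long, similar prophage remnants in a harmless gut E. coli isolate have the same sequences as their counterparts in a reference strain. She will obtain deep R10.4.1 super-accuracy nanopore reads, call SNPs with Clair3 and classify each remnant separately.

A read that extends from a repeat well into unique DNA reveals which copy it came from. A variant list offers no such assurance. In one long, densely divergent E. coli repeat pair, most callers, including Clair3, miss true SNPs that Medaka recovers.

The student should therefore count bases from flank-anchored primary alignments alone. A remnant is identical if abundant anchored reads cover all of it and match the reference as evenly as single-copy reads do. Failing that, she records it as unresolved and tries Medaka with the matching basecaller model, or an assembly spanning the remnant and both flanks.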